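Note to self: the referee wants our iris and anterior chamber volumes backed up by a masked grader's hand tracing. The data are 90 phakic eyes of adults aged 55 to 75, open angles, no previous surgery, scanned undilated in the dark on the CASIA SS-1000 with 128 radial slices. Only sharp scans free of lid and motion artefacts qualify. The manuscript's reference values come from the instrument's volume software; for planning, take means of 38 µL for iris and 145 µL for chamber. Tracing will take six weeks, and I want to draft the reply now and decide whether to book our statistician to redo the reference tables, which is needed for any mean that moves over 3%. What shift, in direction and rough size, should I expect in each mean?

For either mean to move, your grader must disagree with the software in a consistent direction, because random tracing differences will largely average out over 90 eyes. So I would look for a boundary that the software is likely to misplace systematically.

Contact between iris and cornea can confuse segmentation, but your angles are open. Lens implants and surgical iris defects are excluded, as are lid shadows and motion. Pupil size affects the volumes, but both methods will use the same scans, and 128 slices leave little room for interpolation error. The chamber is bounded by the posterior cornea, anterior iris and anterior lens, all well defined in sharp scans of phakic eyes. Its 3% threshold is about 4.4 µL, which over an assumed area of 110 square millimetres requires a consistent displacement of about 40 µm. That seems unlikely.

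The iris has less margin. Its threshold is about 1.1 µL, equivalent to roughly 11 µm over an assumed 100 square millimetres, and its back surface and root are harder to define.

Which of those weak boundaries would cost the most if it were misplaced? The root runs around the widest circumference, so a small omission in each slice becomes a long ring of tissue. At a radius near 6 mm that ring is about 38 mm long, and just 0.03 square millimetres per slice would use up your whole allowance. Selecting sharp scans does not supply a clear edge where iris merges into ciliary body.

This shows that the iris could easily cross your threshold. I could not have calculated that it does, or which way, and here I rely on the limited experimental evidence about the software. It cuts off the root in most slices, and frequently the pupil margin too, so hand tracing adds roughly 7 to 10% to iris volume. The chamber comes out only about 1% smaller.

I would plan on an iris mean near 41 µL and a chamber mean near 143.5 µL. Book the statistician for the iris tables alone, and draft a reply acknowledging that the automatic values probably underestimate the iris. Overlaying the software's outlines on the first few completed tracings will show whether your version clips the same places. The booking is well justified, but the final numbers must come from your grader.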